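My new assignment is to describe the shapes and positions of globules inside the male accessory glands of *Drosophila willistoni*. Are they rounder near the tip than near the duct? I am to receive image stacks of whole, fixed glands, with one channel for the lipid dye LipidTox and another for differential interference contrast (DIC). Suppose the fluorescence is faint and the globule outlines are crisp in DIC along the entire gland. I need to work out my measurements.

This species and this dye ring a bell. Globules in intact *D. willistoni* glands are hard to pick out with LipidTox, whereas they stain in punctured glands. That matters when somebody reads a dark cavity as evidence that lipid globules are missing. Such a claim has to wait for opened glands that retain their contents, a positive control and a second dye.

But I am being asked about shape and position, and the outlines are already crisp in DIC. That contrast comes from differences in optical path through the specimen and requires no stain. Whatever makes the fluorescence weak, my measurements do not depend on it. I can use the stacks as they come.

1. I will read the pixel size and section spacing from each file so that my distances are in micrometres.
2. I will trace the gland's midline from the closed tip to the duct.
3. I will outline globules in the DIC channel, each at its sharpest plane, following neighbouring planes so that I count it only once. The same inclusion rule will apply along the whole gland, regardless of fluorescence.
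4. I will fit an ellipse to each outline and divide the short axis by the long axis. A value of one means a circular profile.
5. I will express position as distance along the midline divided by total midline length, making the tip zero and the duct one.
6. I will compare the tip and duct halves within each gland and summarize by male, because globules from one animal are not independent replicates.

In the report I will call them globules visible by DIC, which describes what I measured without making a claim about their chemistry. No further dissection or staining is called for. I will start tracing the whole glands as soon as the files arrive.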